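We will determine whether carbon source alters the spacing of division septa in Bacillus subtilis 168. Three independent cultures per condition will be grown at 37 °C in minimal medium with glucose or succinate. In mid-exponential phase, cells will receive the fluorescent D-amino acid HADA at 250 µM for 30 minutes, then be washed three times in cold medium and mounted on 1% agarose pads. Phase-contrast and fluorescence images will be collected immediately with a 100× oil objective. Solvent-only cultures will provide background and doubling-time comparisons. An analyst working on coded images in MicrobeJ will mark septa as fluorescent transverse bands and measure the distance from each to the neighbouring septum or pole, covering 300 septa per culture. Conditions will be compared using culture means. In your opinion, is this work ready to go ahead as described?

Let's imagine we find wider septal spacing in one medium, with clean backgrounds and normal doubling times, and the difference turns out to be false. The solvent controls cannot tell us whether every septum became a visible band, so we should start with the labelling.

HADA marks peptidoglycan that is being built or remodelled. Thirty minutes will probably cover less of a generation in succinate than in glucose, and a cross-wall finished before the pulse could stay dim. If we skipped it, we would read two intervals as one. However, any septum under construction during that half hour should label, and older ones progressively split into constrictions and poles that we can see in phase contrast. Long, smooth chains would be the awkward case, but strain 168 generally chains less during slower growth, which is where pulse coverage is lowest. We are also measuring positions, so moderate differences in brightness should matter little.

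Could the spacing change between labelling and imaging? Cells might keep dividing or lose label, and chilled Bacillus can lyse if left standing. Cold washes slow growth and wall turnover, though, and immediate imaging leaves little time for either damage or recovery. A cross-wall is also a covalent structure, so it will not relocate on cooling as a division protein might. If HADA itself disturbed growth appreciably, the doubling-time comparison should reveal that.

We might also worry that sidewall fluorescence hides the bands. A septum seen edge-on puts plenty of labelled wall along the viewing direction, and three washes remove most free dye. Spacings of roughly one to four micrometres sit comfortably above the objective's resolution, and the same rule for septa and poles applies in both media.

I am fairly confident that none of these risks is large enough to mislead the comparison. An occasional dim, older septum is the main remaining uncertainty, but the long pulse and paired phase images limit it. We should go ahead as described.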